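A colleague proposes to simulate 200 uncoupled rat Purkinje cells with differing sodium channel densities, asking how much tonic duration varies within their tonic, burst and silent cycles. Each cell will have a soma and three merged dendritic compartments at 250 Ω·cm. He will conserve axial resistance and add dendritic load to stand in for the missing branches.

This plan would remove the phase he wants to time. Such heavy merging shortens the dendrites and abolishes tonic firing, and added load does not bring it back.

He should join soma and chain through one compartment with active dendritic membrane, initially 3 µm in diameter and 400 µm long. Its length needs tuning at his resistivity against the full model's entire cycle, upward if tonic firing is lacking and in both directions if bursting is. He should then refit potassium accumulation to the original tonic duration and build his population from that five-compartment cell.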